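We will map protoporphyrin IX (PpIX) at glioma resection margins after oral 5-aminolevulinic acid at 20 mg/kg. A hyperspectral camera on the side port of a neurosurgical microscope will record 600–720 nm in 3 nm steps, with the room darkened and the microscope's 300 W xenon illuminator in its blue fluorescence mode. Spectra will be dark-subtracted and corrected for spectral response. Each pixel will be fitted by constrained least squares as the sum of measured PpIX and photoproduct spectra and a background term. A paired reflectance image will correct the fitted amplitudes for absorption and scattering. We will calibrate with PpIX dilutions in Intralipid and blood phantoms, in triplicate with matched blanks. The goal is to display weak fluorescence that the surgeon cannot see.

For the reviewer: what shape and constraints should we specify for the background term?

At a weakly fluorescent margin, the background may exceed the PpIX signal, so a small error in its shape can become apparent tumour. Tissue autofluorescence should mostly form a smooth, declining tail across 600 to 720 nm. A line or exponential would be a reasonable description if that were the only other light reaching the camera.

Room light and detector offset are largely dealt with by darkening and dark subtraction. The xenon lamp is not. It emits strongly throughout the recorded band, and even slight transmission through the blue excitation filter could rival weak fluorescence after reflecting from tissue. That leakage may have ripples or rise toward the far red, where a declining curve cannot follow it. Spectral response correction would leave it in place, and correcting amplitudes after fitting cannot undo light already assigned to PpIX.

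Matched blanks could make this problem look solved. Each phantom shares its blank's blood content, scattering and flat surface, whereas a resection cavity has no blank and varies in angle, wetness and oxygenation. Reflected leakage will vary with all of these. Haemoglobin absorption also falls steeply just above 600 nm, which can bend a smooth background into a shoulder near the 635 nm peak. Intralipid, meanwhile, does not reproduce brain autofluorescence, so a phantom blank is a poor template for tissue.

A flexible spline or high-order polynomial would accommodate these features, but it could also absorb the weak PpIX peak the study seeks. The photoproduct term offers no protection, since it can itself take up unmodelled background.

I would specify two components with fixed measured shapes and independent, nonnegative amplitudes. One is autofluorescence from brain tissue unexposed to 5-ALA, adjusted for local attenuation using the reflectance data. The other is lamp leakage, recorded from a nonfluorescent white standard through this microscope in blue mode and multiplied by each pixel's reflectance spectrum. The total background should not be forced to decline. I am confident in this structure, although only that measurement will show how much the leakage matters.

As one precaution, set the display threshold from the false PpIX amplitudes obtained when unexposed tissue is fitted across realistic blood levels and viewing angles.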